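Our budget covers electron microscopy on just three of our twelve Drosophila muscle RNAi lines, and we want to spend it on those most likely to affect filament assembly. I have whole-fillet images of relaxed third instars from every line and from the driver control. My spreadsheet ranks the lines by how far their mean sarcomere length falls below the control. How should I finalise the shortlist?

Rebuild the ranking using one muscle, such as VL3, and only fibres within a preset length range shared with controls, perhaps 400–500 µm. Average per larva, then subtract the control mean. Smaller third instars tend to have shorter sarcomeres, so your present ranking could spend the budget on lines that simply grow poorly. Exclude Tubby carriers, whose sarcomeres are shortened, and check crawling, because weak contraction can lengthen sarcomeres and obscure a candidate. Not every lab sees the size trend, so plot sarcomere against fibre length within your lines before booking.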